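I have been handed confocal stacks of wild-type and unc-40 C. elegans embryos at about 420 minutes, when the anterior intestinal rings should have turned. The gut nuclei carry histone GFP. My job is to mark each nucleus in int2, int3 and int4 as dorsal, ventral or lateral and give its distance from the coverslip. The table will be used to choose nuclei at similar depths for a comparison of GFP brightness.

Do I need another marker? I would if these labels were meant to show ring rotation. Nuclei can lie dorsal and ventral while their cells stay left and right, hiding most of a mutant's defect. That question requires membrane boundaries scored against the midlines, with cells followed over time for direction.

But this table is for matching imaging depths, so the position of the nucleus is itself what matters, and histone GFP shows it directly. I will orient each stack, mark the nuclear centres, and record their positions and depths.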